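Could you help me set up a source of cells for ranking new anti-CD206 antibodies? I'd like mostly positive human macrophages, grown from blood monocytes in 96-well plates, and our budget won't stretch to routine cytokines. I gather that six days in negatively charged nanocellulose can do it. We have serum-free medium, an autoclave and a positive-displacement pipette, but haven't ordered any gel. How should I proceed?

Start with the words "negatively charged", which specify a property and leave the substance open. When a biological effect is passed along under a description like that, it is easy to buy something that fits the description and lacks much of the effect. Cells needn't treat all members of a chemical category alike.

If you order anionic nanocellulose, you will probably receive carboxylated fibrils, and only around 40% of your cells will turn positive. Sulfated fibrils manage about a quarter. You would have a largely negative population, and might mark down antibodies for staining only a minority.

Ask explicitly for phosphorylated wood nanofibrils, at 0.5% solids and about 0.84 mmol/g phosphate. These give roughly 80% at comparable stiffness, although the reason for phosphate's advantage is unknown. After autoclaving, use your pipette to work 50 µL of 10× PBS into 950 µL of gel, and then add 50 µL of concentrated cells. Those small additions leave the gel barely diluted. Plate 40–50 µL portions, cover with medium to 200 µL, feed 100 µL on day three, and verify the new supply with an established antibody on day six.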